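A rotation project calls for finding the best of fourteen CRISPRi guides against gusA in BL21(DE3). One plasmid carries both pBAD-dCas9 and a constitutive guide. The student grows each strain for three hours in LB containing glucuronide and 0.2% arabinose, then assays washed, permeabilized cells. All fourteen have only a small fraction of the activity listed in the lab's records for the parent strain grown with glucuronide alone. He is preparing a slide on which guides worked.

**What would a quick verdict of fourteen successes get wrong?** It would credit the guides for a drop that 0.2% arabinose can cause unaided, probably through catabolite repression.

**Would giving a no-guide control the same arabinose solve this?** It would reveal the suppression, but the signal would remain too compressed for ranking.

**What should he run instead?** He should leave arabinose out, because basal dCas9 expression can support about 100-fold repression. That depends on the construct, so he should first verify high no-guide activity and deep knockdown with a few likely guides, then repeat the full set.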